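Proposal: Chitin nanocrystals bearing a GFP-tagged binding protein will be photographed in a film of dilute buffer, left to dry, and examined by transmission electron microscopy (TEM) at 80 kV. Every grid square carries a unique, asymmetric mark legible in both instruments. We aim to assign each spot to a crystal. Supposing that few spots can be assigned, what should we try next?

Review: The usual suspect would be a wrong or mirrored field, but your marks exclude both.

They only locate the support, though, and nothing fastens the particles to it while the solvent disappears. A receding liquid edge moves each loose object differently and tends to pile them up, which no realignment of images can undo. Cellulose nanocrystals behave this way, and I suspect that chitin rods will too. Spots would then lead to empty film, and you might blame free protein for signal that came from crystals.

Try holding them in gelatin from the outset. With cellulose, 1% gelatin maintains separation, position and GFP fluorescence without obscuring the crystals in TEM, whereas drying beforehand sacrifices much of the signal. Start with that recipe: 0.002 mg/mL crystals mixed 1:1 by mass with 2% gelatin, kept at 45 °C for 15 minutes and cooled. Settle 5 µL for 2 minutes, blot, photograph promptly, and dry without rewetting. For chitin this needs validation, so include a gelatin-only blank and confirm that your label survives the warming. If movement was the trouble and gelatin prevents it, groups of neighboring spots should reappear as matching groups of crystals.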